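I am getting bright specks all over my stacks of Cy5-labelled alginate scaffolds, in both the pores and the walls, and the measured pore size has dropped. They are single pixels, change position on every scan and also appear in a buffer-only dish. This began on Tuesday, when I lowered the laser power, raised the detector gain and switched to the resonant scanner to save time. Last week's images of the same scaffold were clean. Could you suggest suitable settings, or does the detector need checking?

This is almost certainly noise from the new settings, and the detector is probably fine. Lower power and the resonant scanner's very short dwell time give you far fewer photons per pixel, while high gain turns dark counts and stray light into bright specks. Once thresholded, these act as tiny walls inside the pores and shrink the measured size.

The quickest fix is to reload last week's settings from a saved file and rescan the same scaffold. If you want to keep the resonant scanner, return the gain to its old value (typically 600 to 750 V on a conventional PMT) and start with 8 to 16 line averages, or line accumulation if you have a photon-counting detector. Use 633 or 640 nm excitation, collect at about 650 to 750 nm and set the pinhole to 1 Airy unit. Then raise the laser until the brightest walls reach roughly three quarters of the range, checking for bleaching with a repeat stack.

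Heavy averaging eats up the speed advantage, so the standard scanner at 1 to 2 µs per pixel may be just as quick. Bidirectional scanning and coarser sampling are often better ways to save time, provided the thinnest walls still span about three pixels.

To check the detector, image the buffer dish with the laser off at both gains, then repeat with the room darkened. Specks that disappear at the old gain are ordinary dark noise, while those that disappear in the dark are stray light. Ask the facility to look only if they persist in the dark with last week's full settings.

You may be able to rescue the stacks taken since Tuesday with a median filter of radius 1 pixel before thresholding. Process last week's images the same way and confirm that the pore sizes agree for that scaffold. If they don't, or the walls still have gaps, reimage.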